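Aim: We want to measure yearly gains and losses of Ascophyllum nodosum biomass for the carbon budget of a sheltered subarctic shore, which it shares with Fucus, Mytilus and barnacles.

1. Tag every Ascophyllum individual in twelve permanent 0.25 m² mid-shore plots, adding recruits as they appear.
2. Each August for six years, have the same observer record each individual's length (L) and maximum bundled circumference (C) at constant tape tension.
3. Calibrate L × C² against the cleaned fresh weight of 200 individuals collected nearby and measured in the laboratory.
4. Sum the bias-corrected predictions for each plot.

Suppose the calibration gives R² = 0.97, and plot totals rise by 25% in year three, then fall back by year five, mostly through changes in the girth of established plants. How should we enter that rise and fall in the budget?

Because circumference is squared, a 25% rise in predicted biomass needs only about 12% more girth, or a little over a centimetre on a ten centimetre bundle. New lateral branches could supply that, and ice or storms could later remove them, so real growth and loss are possible. But it is also a small enough change that I want to know what was inside the tape.

With one observer and constant tension, I doubt that technique drifted up and then back. Tagging shows that recruitment and death were not the main cause, and a fixed bias correction would not create a temporary peak.

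The calibration reassures me less. It predicts the weight of cleaned plants handled in the laboratory, whereas the plot plants are bundled on the shore with whatever lives on and among their fronds. Neighbouring Fucus is easy to exclude, and barnacles should be mostly on the rock. Small Mytilus, however, can settle deep within established plants and hold the fronds apart. A strong settlement that grew and then died or dropped off would raise and lower girth over a few years with little change in length. Epiphytic algae could do likewise. All twelve plots could share such an episode, and an R² of 0.97 from one collection would give no warning.

Sampling every August removes most seasonal variation, although late shedding of receptacles could thicken subarctic plants in a cold year. I would find that more plausible for a single high reading than for a decline through year four.

I am confident that these measurements alone cannot establish a carbon gain and loss, though I cannot say that fouling caused the peak. If it did, the budget would be wrong twice, first crediting algal production and then exporting detritus that never existed.

I would therefore record the episode as a change in bundle volume, carry it as uncertainty in standing stock, and leave it out of the central flux estimates for now. To decide how much to admit, measure nearby plants each August as they stand, across a range of fouling, then clean, remeasure and weigh them. If year three has already passed without photographs or samples showing its fouling, that peak should remain unassigned.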